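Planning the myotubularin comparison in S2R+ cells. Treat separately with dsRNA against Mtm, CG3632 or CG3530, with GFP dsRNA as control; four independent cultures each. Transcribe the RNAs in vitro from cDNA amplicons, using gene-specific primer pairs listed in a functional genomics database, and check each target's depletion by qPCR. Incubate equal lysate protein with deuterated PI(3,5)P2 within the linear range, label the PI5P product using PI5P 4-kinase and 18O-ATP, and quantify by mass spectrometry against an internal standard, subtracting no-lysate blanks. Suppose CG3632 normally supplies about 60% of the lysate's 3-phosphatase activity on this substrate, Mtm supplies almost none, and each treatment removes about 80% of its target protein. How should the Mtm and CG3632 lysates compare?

The CG3632 lysate should make roughly half as much labelled PI5P as the Mtm lysate, which should be close to the GFP control. Removing 80% of an enzyme that supplies 60% of the activity removes 48% of the total, leaving about 52%. Removing 80% of almost nothing leaves about 100%. Equal protein input and linear conditions let those activities translate directly into product.

Could PI5P already in the lysates blur the difference, given that no-lysate blanks cannot correct for it? It would pick up 18O-phosphate in the kinase step, but it lacks the deuterium carried by the added substrate. The mass spectrometer therefore separates it from the doubly labelled product, and it does not affect the comparison.

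Four independent cultures should resolve a roughly twofold difference with ordinary assay scatter. The remaining activity in the CG3632 lysate would come from residual CG3632, about 12% of control activity, and other phosphatases, about 40%. An unchanged Mtm result would apply to PI(3,5)P2 in this assay and would leave open its activity on PI3P.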